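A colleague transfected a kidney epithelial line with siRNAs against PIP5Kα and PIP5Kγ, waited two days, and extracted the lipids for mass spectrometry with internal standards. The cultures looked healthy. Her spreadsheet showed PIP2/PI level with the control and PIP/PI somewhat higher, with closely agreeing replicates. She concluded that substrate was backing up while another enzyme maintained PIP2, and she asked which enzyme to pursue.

Most people would start by blotting for a compensating kinase, but nothing yet shows that PIP2 was maintained. Double knockdown can lower PI in viable cells, and the ratio's fold change is that of PIP2 per cell divided by that of PI per cell. If both fell by a fifth, PIP2/PI would stay flat and unchanged PIP would appear a quarter higher, however well the replicates agreed.

How widely this happens is unknown, so she should divide PI by its internal standard alone and compare identically seeded cultures within each experiment, using counts or protein to judge cell number. The ratios stand only if the confidence interval excludes a PI shift that would change her conclusion.

Otherwise, she should express each lipid against its standard and an independent input measure. That may be too noisy to resolve the loss, in which case the result is undetermined. Her next experiment should then be a roughly 30-minute dose series of a pan-PIP5K inhibitor, with PI rechecked and a second compound for confirmation.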